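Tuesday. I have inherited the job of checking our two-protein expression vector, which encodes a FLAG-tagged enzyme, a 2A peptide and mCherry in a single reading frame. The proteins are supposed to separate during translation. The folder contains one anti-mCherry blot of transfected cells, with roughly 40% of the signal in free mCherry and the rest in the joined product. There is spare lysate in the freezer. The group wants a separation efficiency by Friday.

I could write down 40%, but that assumes the blot counts both forms equally. Although 2A works by ribosome skipping, I am still comparing free mCherry with a larger fusion, just as in a protease assay. The free form can give only a small fraction of the expected signal. If its response were one tenth, this blot would mean about 87% separation.

First I will probe the lysate for FLAG and calculate separated enzyme/(separated enzyme + joined product). A much higher value would make me distrust the mCherry ratio, though the two products may also differ in stability.

I also want a measurement that bypasses the membrane. I will run unheated lysate and scan mCherry fluorescence directly in the gel.

If I can obtain equimolar free and fused standards, I will blot them alongside, take k as free signal over fused signal, and correct my sample with free/(free + k × fused).

The evidence for this effect is slim, and our blot may be fine. Until I have checked, I will describe 40% as a signal share that could greatly understate separation.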